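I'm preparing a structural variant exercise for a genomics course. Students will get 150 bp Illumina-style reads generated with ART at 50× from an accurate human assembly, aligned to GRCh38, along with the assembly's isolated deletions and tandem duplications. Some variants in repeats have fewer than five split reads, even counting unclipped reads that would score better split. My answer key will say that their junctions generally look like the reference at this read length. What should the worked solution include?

Your reads come from ART, and that makes your explanation the right one. The simulator supplies correct reads across junctions at about the same rate as elsewhere in the assembly. At 50×, a distinctive junction will therefore ordinarily collect ample support, and nearly all the variants left unsupported have uninformative junctions.

The same inference goes wrong with reads from a real Illumina instrument. There, about three quarters of unsupported human tandem duplications have distinguishable junctions, generally with too few accurate reads across them. Explaining those misses takes measurements of both distinctiveness and error-free junction coverage. Your exercise needs no such additional work.

In the solution, have students list the variants with under five supporting reads, separate deletions from duplications, and overlay the tandem repeat annotation. Include a sketch of a read lying within a long repeat array, showing how it aligns in one piece whether a copy has been gained or lost.

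Then give the answer: "In these simulated data, nearly all unsupported variants lack junction sequence that 150 bp reads can tell from the reference. Use reads long enough to span the repeat."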